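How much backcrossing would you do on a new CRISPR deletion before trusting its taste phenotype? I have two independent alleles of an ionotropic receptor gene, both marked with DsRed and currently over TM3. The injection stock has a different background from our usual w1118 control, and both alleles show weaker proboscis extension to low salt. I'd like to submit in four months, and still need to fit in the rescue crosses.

I'd do five generations into your w1118, about ten weeks at 25°C. Both alleles share the injection background, so their agreement doesn't rule it out.

1. Backcross each allele through DsRed females without TM3, since males don't recombine.
2. Meanwhile, test the transheterozygote, each allele over a deficiency, and the injection stock. If that stock also responds weakly to salt, background is a real concern.
3. Move the rescue transgenes into the same w1118 now, combining them with the alleles during the last backcrosses.
4. Use weeks 11 to 15 to generate and blindly test transheterozygotes, rescues, and driver-only and UAS-only mutant controls.

If time slips, three generations plus a clean rescue and deficiency test is defensible. Confirm the deletions by PCR in the final stocks.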